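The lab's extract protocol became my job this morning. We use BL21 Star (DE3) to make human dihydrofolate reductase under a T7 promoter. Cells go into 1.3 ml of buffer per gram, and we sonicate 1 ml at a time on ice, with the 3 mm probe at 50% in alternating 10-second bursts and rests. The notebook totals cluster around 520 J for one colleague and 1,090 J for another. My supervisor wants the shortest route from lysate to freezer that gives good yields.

I need to settle the energy and the post-spin treatment as one decision. My colleagues are delivering 520 and 1,090 J/ml, which are roughly the optimum and double it. It is tempting to write that this strain never needs run-off, the warm incubation after clarification. That would suit the first colleague, while costing the second activity that the incubation could recover.

My draft will say to stop near 540 J/ml, add DTT to 3 mM, spin at 12,000 × g for 10 minutes at 4°C, and flash-freeze the supernatant. If a tube gets about twice that energy, its supernatant will first need an hour at 37°C and another spin.

I should verify this, since the evidence is narrow and I cannot count on complete recovery. I will prepare extracts at 270, 540, and 1,070 J/ml and finish each both ways. Triplicate 20-hour reactions at 30°C will give me soluble reductase yields, which I trust more than GFP as a proxy. If yield with run-off divided by yield without it exceeds one at the top dose, and does so again in a fresh preparation, the fallback stays in.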